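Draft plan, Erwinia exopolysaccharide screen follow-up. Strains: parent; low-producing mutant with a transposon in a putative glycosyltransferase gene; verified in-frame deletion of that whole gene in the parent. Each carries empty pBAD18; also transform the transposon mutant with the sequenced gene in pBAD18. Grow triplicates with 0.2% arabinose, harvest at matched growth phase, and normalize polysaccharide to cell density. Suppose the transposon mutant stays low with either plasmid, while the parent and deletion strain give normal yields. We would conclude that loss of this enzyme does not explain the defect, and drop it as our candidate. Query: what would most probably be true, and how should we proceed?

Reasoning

The straightforward reading is that the insertion lowers polysaccharide through something other than loss of this enzyme. Let me see whether the enzyme could nevertheless be responsible. Failed complementation alone would be weak evidence, because arabinose might be consumed or induction might be poor in your Erwinia. But the deletion result does not depend on induction. That strain lacks the entire gene and makes normal amounts with the same vector, sugar and growth phase.

A redundant glycosyltransferase would not rescue the hypothesis, since it should cover the insertion mutant equally well. The deletion could have acquired a suppressor, because interrupted polysaccharide assembly can trap undecaprenyl carrier and select for escape. However, the easiest escape is to shut down the pathway's first step, which would lower yield further. Normal production fits that poorly. A truncated protein that poisons the synthesis machinery is possible and could resist complementation, but even then simple absence of the enzyme would not be the cause.

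What does a transposon do that an in-frame deletion avoids? It can interrupt transcription of downstream genes, and glycosyltransferase genes often sit in operons with genes for polymerization and export. Polarity would explain all your results, including the failure of the single gene to rescue. An unrelated mutation or second insertion would explain them as well, and becomes the favorite if this gene stands alone or ends its operon.

I would be confident in dropping the enzyme as the explanation under these conditions, and moderately confident that the cause is a polar effect on a neighbor. Keep the locus for now, and move the insertion into a fresh parent by marker exchange. If low yield follows it, measure downstream transcripts and complement with the affected genes. If yield stays normal, sequence the original mutant to find the other lesion.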